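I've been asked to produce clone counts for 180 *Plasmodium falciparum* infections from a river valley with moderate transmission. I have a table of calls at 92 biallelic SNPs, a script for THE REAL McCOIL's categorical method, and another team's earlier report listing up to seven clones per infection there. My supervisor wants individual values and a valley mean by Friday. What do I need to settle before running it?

Blood-stage parasites are haploid, so one clone supplies one allele per SNP, and a sample with no heterozygous calls should come out at about 1. I can't assume the model will respect that. In simulated low-transmission falciparum data, maxCOI 20 with the default start of 15 sends some such single-clone samples into the teens. Large overestimates of simple infections occur in moderate-transmission simulations too, and they would raise my mean.

I therefore need a realistic cap. Matching the true maximum improves accuracy in simulations, but I don't know the valley's true maximum, and going too low would truncate real mixtures. I'll try 7, from the other team's report, bearing in mind that the benefit of borrowing a cap like this isn't established. I'll start the chain at 3, inside that limit.

Then I'll sort the final output by number of heterozygous calls and read the zero rows first. A 6 or 7 there is a likely artifact, even though it looks plausible for the valley. Friday's table will carry both settings and a flag on every such row.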